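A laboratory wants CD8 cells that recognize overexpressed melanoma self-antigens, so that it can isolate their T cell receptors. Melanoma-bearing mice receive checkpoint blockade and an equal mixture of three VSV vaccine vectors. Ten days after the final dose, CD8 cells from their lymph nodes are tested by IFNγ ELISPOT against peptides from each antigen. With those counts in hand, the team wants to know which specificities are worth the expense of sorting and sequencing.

Let f(t) be the frequency of cells responding to one antigen on day t. Plating N CD8 cells gives roughly S = N × f(t) + U spots, where U is the unstimulated count. Net spots per million are therefore (S − U) × 10^6 / N.

A negative well means only that N × f(10) was lost in background noise. Abandoning the antigen requires a further assumption, that f never rises after day 10. That is reasonable for antiviral cells, but cells recognizing a VSV-encoded tumor self-antigen can keep accumulating for weeks. Splitting the dose three ways can lower f(10) further. Thus f(10) may lie below the detection limit while f(30) lies above it.

It follows that the team should choose using a preassigned cohort harvested about 30 days after the last dose. It should keep specificities that exceed irrelevant-antigen vector controls matched for date, total dose and blockade, and retry the rest singly at full dose.

No known multiplier converts f(10) into f(30). The delay is sparsely documented and may differ in melanoma, so both must be measured.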